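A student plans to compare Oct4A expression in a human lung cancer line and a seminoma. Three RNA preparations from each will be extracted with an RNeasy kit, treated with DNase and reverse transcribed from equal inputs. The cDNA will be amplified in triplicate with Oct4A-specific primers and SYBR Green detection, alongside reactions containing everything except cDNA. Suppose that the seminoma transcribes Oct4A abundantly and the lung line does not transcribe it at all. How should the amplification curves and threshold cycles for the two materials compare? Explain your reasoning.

It helps to compare the templates that could reach each well. As a rough estimate, cDNA from 10 ng of RNA represents 500 cells. At tens to hundreds of transcripts per cell, the seminoma would supply around 10,000 to 100,000 copies, crossing threshold in the low to middle twenties or a little earlier.

Genomic DNA could compete, especially since Oct4 has intronless pseudogenes, and your no-cDNA wells would not reveal it. Those 500 cells start with about a thousand copies of each locus. If the column leaves a few percent and DNase removes roughly 99% of that, about one copy or fewer remains, or a few if related loci amplify. That gives sporadic signals around cycle 35 or later. Approaching the seminoma signal would take thousands of times more, so ordinary carryover will not change the comparison. A reaction without reverse transcriptase would identify it.

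Transcribed pseudogenes would escape DNase, but primers that are truly Oct4A-specific exclude them. SYBR Green can also report primer dimers, although these usually appear late, melt at a lower temperature and turn up in the blanks too.

You should therefore expect early, closely grouped sigmoidal curves with a single melt peak from the seminoma. The lung line should stay flat like the blanks, or show scattered late rises at least ten or so cycles behind. Provided a reference transcript amplifies normally, report Oct4A as not detected in the lung line, without calculating a fold difference from background threshold cycles.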